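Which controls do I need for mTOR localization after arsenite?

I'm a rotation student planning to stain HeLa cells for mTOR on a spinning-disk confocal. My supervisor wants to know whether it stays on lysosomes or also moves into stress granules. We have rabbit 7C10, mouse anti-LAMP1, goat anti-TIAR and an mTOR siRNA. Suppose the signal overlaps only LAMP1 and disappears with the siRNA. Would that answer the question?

Accepted answer: It would support the lysosomal signal but leave the granule question open. In arsenite-stressed HeLa cells, the compartment you see depends on the mTOR antibody. 7C10 gives late endosomes and lysosomes, which bunch up next to the nucleus in most cells. Another antibody gives stress granules outside that bunch. Your siRNA can remove staining you already have, but it can't expose a pool your antibody overlooks.

One antibody per pool is a practical way through:

1. Use 7C10 and LAMP1 for the lysosomes. For granules, pair TIAR with an antibody specifically reported to stain mTOR there, rather than whichever spare one the next lab has. Santa Cruz sc-1549-R is a likely fit.
2. Treat everything the same way. You can see both patterns after overnight serum starvation and an hour of 500 µM sodium arsenite, followed by fixation in 4% paraformaldehyde and permeabilization in 0.2% Triton X-100.
3. Stain one coverslip with 7C10 and its sister with the granule antibody. Don't mix them, because they're both rabbit and your secondary would pick up both.
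4. Add your LAMP1 and TIAR antibodies to each, so you can inspect both compartments with either mTOR reagent. If a compartment lights up with just one, the conclusion is antibody-dependent, and you can't call mTOR absent on the strength of the other.
5. Word your results in the form "antibody X stained compartment Y."

Your siRNA still has a job. Raptor, which binds mTOR, also enters granules, and that favors the granule pool being real, but the antibody could still be recognizing some other granule protein. Order the second antibody now, and if your answer to your supervisor hinges on its granule staining, use the knockdown to test that signal.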